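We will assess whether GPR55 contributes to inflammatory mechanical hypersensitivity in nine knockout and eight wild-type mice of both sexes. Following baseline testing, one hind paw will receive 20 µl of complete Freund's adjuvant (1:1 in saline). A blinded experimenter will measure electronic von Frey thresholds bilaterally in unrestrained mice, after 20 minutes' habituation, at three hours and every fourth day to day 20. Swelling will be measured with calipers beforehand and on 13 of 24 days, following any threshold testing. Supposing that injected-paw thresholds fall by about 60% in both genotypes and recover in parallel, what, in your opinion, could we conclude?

A similar response in both genotypes is informative provided the assay could have revealed a difference. One concern is that repeated restraint for caliper readings might recruit stress-induced analgesia. To hide a genotype effect, it would have to flatten the response or offset that effect selectively throughout the time course. Acute stress analgesia generally lasts minutes to hours, calipers follow threshold testing, and both groups are handled alike. A 60% fall also shows that hypersensitivity is well expressed, so masking is unlikely.

Another concern is that adjuvant might drive both groups to a floor. That could conceal a difference at the peak, but parallel recovery takes the thresholds through a range where a substantial difference should emerge.

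The reasonable conclusion is that GPR55 is not required for the development, maintenance or resolution of adjuvant-induced mechanical hypersensitivity under these conditions, given comparable baselines. The confidence interval for the genotype difference should indicate how large a contribution remains possible. Groups of nine and eight cannot exclude a small or sex-specific effect, and a lifelong knockout does not necessarily predict the result of acute receptor blockade.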